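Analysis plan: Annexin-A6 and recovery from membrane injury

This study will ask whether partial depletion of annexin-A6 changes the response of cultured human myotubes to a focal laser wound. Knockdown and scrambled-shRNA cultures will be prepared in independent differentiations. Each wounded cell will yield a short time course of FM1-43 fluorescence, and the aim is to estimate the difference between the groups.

Traces will be classed as repaired (low plateau), unrepaired (large continuing rise) or undetermined, with boundaries guided by controls with and without calcium. About half of knockdown traces are expected to be undetermined, although most wounded knockdown cells, and few controls, are expected to detach within an hour. The unrepaired fraction alone could thus understate the effect. Because this expectation rests on one line and one shRNA, and laboratories' results differ, we will verify it in our cultures.

Targets and unwounded neighbors in both groups will be registered on gridded dishes and revisited one hour after wounding. Loss will equal missing wounded cells divided by all wounded cells, and will be compared across differentiations. No cell will be excluded for being missing.

Detachment does not itself demonstrate failed resealing. We will therefore stain for viability, test whether unrepaired traces predict loss, and confirm specificity with a second shRNA.

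Attachment will not be relied on if unwounded cells detach or dead cells persist. If traces are ambiguous and excess loss depends on wounding, we will report loss and viability with all three dye categories.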